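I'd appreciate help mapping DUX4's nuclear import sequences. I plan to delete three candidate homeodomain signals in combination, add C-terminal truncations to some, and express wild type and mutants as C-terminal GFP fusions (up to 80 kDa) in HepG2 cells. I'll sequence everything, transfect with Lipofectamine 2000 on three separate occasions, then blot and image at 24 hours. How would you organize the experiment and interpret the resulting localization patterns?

Let's follow the protein from translation to the image. We first make DUX4 with GFP on its tail, so could the tag misdirect it? It would have to mask a signal or disrupt folding, but it is far from the N-terminal homeodomains, folds independently and has no strong targeting sequence. A nuclear wild-type fusion would largely settle this, and every mutant carries the same tag.

Next, our fusion can be cleaved or reach the pore intact. Released GFP would spread through both compartments and mimic lost import, which our anti-GFP blot will reveal. Intact protein near 80 kDa diffuses in slowly, but shorter truncations leak more readily, so mere nuclear presence doesn't demonstrate import. Once inside, it can bind DNA, and homeodomain deletions may weaken that retention too.

Finally, we only image surviving cells. DUX4 is toxic and C-terminal truncation reduces that, but at 24 hours we should have enough flat, moderately expressing cells to compare.

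So we can go ahead with wild type, three singles, three doubles and the triple, then matched truncations on intact and triple-deleted backgrounds, with free GFP alongside. We measure nuclear-to-cytoplasmic ratios at similar expression. Little change in singles with progressive loss in combinations means redundant signals. If the triple stays enriched above free GFP, another determinant remains, and losing that enrichment on truncation implicates the C-terminal region. We confirm any candidate as an import signal by showing that it carries a large cytoplasmic reporter into the nucleus.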